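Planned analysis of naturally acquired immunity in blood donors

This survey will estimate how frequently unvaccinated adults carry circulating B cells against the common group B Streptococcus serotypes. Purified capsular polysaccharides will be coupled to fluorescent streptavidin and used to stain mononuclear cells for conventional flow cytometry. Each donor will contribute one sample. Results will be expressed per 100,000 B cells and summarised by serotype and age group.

A fluorescent event arises whenever a cell holds enough probe, whether through its antigen receptor or another molecule. With these capsules, terminal α2,3-linked sialic acid offers a second attachment, apparently to Siglecs. B cells stained this way bind the polysaccharide in any colour, so dual labelling, decoy streptavidin and a dump gate cannot distinguish them from the rare cells we want.

We will therefore expose every sample to unlabelled anti-Siglec-9 at 10 µg/mL before multimer staining. Each serotype will have a unique pair of fluorochromes, and its numerator will contain only B cells with that pair and no additional probe colour. Cross-reactive cells will form their own category, since some may be authentic.

Because the evidence for blocking is slight, split samples will establish whether it lowers cross-reactivity here while retaining single-serotype cells. We will also pre-incubate aliquots with 100 µg/mL unmodified polysaccharide for 30 minutes. Only the matching population should decline. A different serotype will serve as the control, because free capsule could compete for Siglecs as well.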